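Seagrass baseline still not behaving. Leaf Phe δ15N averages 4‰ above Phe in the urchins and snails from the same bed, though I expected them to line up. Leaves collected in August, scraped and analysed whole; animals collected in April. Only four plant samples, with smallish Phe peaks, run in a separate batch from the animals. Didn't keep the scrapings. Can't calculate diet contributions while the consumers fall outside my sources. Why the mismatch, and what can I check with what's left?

My best bet is a missing food source. Snails and urchins often get much of their protein from epiphytes and other algae, while seagrass Phe can be enriched because the plant diverts the lighter Phe into phenolics. An analytical offset comes next, then season.

- Start with your existing Glu minus Phe values. Algae typically sit near +3.4‰ and vascular plants near −8.4‰, though seagrasses vary. Grazers add roughly 7.6‰, so animals near +11‰ suggest algal food, provided your leaves are well below the algal value.

- Check the small Phe peaks against your validated range and compare standards between batches. Then rerun all four leaves, more concentrated, alongside three or four animal extracts and standards at matching peak heights. If the gap closes, it was analytical.

- If it persists, collect leaves, epiphytes, macroalgae, detritus and animals together, ideally in April, since August leaves may not represent what built spring tissue. Pool and freeze scrapings from several shoots to get enough nitrogen.

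Meanwhile, any frozen gut contents or unscraped leaves could give you a rough look at the missing source. If you can't resample, use published local algal values as a sensitivity analysis and keep the diet conclusions qualitative. Don't subtract 4‰ to make the model fit, as that assumes the seagrass diet you're trying to test.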